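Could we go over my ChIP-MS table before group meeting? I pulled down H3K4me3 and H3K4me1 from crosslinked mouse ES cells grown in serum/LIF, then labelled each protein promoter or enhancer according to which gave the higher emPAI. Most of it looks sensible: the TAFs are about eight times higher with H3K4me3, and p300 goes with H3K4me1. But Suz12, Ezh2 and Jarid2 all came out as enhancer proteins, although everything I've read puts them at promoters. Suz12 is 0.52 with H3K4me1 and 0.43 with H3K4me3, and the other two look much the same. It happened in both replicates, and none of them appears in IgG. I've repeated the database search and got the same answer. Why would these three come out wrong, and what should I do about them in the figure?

Your data are probably fine, and the trouble is that the labelling rule fails for Polycomb proteins. A pulldown reports the marks on all the chromatin a protein occupies. In serum/LIF ES cells, PRC2 spreads broadly around repressed, bivalent promoters, where H3K4me3 and H3K4me1 are similarly low. Both antibodies recover it about equally, and a slight lean toward H3K4me1 gives a false enhancer call.

Suz12 at 0.52 versus 0.43 is only a 1.2-fold difference, which for emPAI can be a single peptide. Agreement between replicates and among the three subunits can't rule out this error, because they all sample the same chromatin.

For the figure, I would do the following:

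1. Plot log2 ratios of H3K4me3 to H3K4me1, showing both replicates, after normalising to each pulldown's total emPAI.
2. Use the labels "H3K4me3-enriched", "H3K4me1-enriched" and "ambiguous", since H3K4me1 isn't exclusive to enhancers and a tie needn't mean binding to both kinds of element.
3. Require at least a twofold difference in both replicates, stating that this is a working cutoff. Apply it throughout and flag proteins with few peptides, because other calls may be equally marginal.
4. Keep all three PRC2 subunits in, marked "Polycomb, call unreliable", with the TAFs and p300 as reference points. Flag any other PRC1 or PRC2 subunits too, even those that land on the promoter side.

If anyone asks, say that PRC2 is recovered about equally with both marks, as expected from broad binding around bivalent promoters. Public ES cell tracks of Suz12, H3K27me3 and both K4 marks would make a good backup slide. Show whole Suz12 domains with several kilobases of flank.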